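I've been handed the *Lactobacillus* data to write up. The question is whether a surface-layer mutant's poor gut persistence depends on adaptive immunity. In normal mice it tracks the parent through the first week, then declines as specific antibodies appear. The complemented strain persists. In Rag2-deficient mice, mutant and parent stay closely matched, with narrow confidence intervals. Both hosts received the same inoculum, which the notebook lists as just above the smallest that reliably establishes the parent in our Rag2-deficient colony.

What could make that match misleading? A dose inherited from normal mice can be so ample for immunodeficient ones that a feeble colonizer catches up. If that were possible here, I would need lower doses before interpreting anything.

But this inoculum is already near the parent's threshold in the Rag2-deficient mice. There is no large surplus of cells to carry a weak strain, and diluting further would mostly give me animals in which even the parent fails. The timing agrees, since the mutant starts normally in intact mice and only slips once the adaptive response arrives.

I'll therefore do the ordinary analysis. For each host and sampling day, I'll subtract mean log10 mutant burden from mean log10 parent burden, then test the strain-by-host interaction at the final time point. The shared inoculum makes that comparison fair. I'll show the intervals, complementation and antibody timing together. If the interaction holds, I'll write that the data support a defect dependent on adaptive immunity. I don't need to order more mice.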